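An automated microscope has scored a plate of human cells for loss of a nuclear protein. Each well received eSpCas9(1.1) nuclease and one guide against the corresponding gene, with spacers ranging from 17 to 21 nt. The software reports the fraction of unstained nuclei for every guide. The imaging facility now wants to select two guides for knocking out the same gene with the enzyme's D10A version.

Image cells given guide pairs with that D10A enzyme, covering all nearby, opposite-strand, PAM-out combinations regardless of nuclease score or spacer length.

To see why, trace the signal. An unstained nucleus originally required one guide to drive both HNH and RuvC cutting. With D10A, two guides each drive only HNH. A low nuclease score may therefore reflect a step that is no longer needed, or a weakness that a partner can offset. Neither explanation is settled, and rescue is not assured, so rank the pairs themselves by (unstained fraction − background) / transfected fraction.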